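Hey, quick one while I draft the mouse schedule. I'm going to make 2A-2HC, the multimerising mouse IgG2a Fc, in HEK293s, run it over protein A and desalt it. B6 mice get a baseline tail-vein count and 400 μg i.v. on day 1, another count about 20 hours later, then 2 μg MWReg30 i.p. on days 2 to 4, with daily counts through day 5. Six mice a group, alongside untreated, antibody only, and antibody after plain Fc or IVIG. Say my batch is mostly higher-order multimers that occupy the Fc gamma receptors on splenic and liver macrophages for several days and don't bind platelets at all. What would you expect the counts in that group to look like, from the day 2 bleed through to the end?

A tail-vein count measures platelets remaining in circulation, so it responds to clearance, sequestration, production and clumping during collection. At this low dose, MWReg30 coats platelet CD41 and causes removal mainly through macrophage Fc gamma receptors. Occupying those receptors should let coated platelets keep circulating.

One concern is that the multimer could lower counts by itself. Clustered Fc can activate complement and leukocytes, and protein A followed by desalting does not guarantee endotoxin removal. However, this batch does not bind platelets, and mouse platelets lack the activating FcγRIIA found on human ones. An indirect effect would have to be substantial and persist for 20 hours to disturb the schedule. With a clean preparation, a small or transient dip is more plausible, and the day 2 bleed, taken before MWReg30, tests this directly.

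Another concern is whether protection lasts through three antibody doses. Receptor turnover and some Fc-independent platelet loss could allow a decline, but occupancy lasting several days covers most or all of this experiment. Neither is likely to erase the separation from controls.

False protection is also unlikely. Repeated bleeding can raise platelet production, but it affects every group, and Fc multimers are far too small to be counted as platelets. If the batch did nothing, counts would follow the antibody-only group, falling sharply by day 3 and staying low through day 5.

The expected pattern is therefore a day 2 count near baseline, followed by largely preserved counts on days 3 and 4, perhaps with a modest decline by day 5 as blockade wanes. As a rough estimate, the group might retain 70–100% of baseline early on, while antibody-only mice fall to well under half. Counts should stay clearly above the antibody-only and equal-dose plain Fc groups, and broadly resemble those with effective high-dose IVIG. Each day's bleed should precede that day's injection.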